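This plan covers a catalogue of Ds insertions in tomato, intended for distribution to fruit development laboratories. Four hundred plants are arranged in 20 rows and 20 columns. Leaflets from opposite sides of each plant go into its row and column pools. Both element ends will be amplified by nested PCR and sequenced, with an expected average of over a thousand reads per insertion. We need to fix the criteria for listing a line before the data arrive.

A line will be listed when an insertion is detected in exactly one row and one column, from either end. Because the pools sample separate tissue, a somatic event should appear on only one axis.

After validating the Ds bases beyond the primer, we will shift reverse-read starts seven bases left to account for the eight-base duplication and add the two ends together. Counts will be scaled by mean pool total over individual pool total. The detection floor will sit just above background in unrelated pools. Ubiquitous sites will be marked ancestral, and sites in several rows and columns will await genotyping.

A second junction will be recorded only as extra support, and there will be no expected heterozygote abundance. Amplification varies enormously between junctions while remaining reproducible for each, so even our planned depth will leave some real sites faint or one-ended. We will also tolerate tenfold row-to-column differences.

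The one-ended fraction for this protocol is unknown and will be measured among accepted calls. We will confirm that row and column counts correlate and test progeny, including weakly supported lines.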